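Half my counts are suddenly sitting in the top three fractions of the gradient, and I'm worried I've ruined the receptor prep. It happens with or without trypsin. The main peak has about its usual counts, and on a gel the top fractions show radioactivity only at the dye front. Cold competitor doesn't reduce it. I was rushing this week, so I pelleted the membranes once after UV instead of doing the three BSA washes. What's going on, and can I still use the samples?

The extra counts are almost certainly free probe and its photolysis products, and your receptor is probably fine. BSA normally pulls this material out of the membranes, whereas a single spin leaves much of it behind to dissolve in detergent micelles and stay at the top of the gradient. That fits the dye-front signal and lack of competition, and the unchanged main peak shows that you haven't lost labeled receptor.

Some of it could be photolabeled lipid, which behaves similarly. If you need to distinguish them, run an organic extract of the top fractions on TLC beside probe irradiated without membranes. Extra spots would suggest lipid adducts, but neither result stops you using the prep.

I'd proceed as follows.

1. Pool the main peak conservatively, leaving out the side nearest the top. Run a little on a gel to confirm the usual labeled band and its reduction by cold competitor.

2. If the pool has appreciable dye-front counts, clean it up before any measurement based on total radioactivity. Use affinity capture or gel filtration that separates receptor from empty micelles, keeping detergent in the buffer. Dialysis and desalting columns work poorly because greasy probe travels with the micelles.

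3. Wash any remaining labeled membranes three times with your usual BSA buffer (typically 0.5 to 1% fatty-acid-free BSA), then once without BSA before trypsin or detergent. The receptor label is covalent, so washing late still works.

4. Count those washes and run the washed material on your next gradient. Counts coming off in the BSA and a smaller top peak confirm the explanation. If the top peak persists, do the TLC and include unirradiated probe stock to check for decomposition.

For this week's data, calculate specific labeling from the main peak or gel band, subtracting the matched competitor sample. Avoid expressing it as a percentage of total gradient counts, since the carryover will make labeling look about half as good as it was.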